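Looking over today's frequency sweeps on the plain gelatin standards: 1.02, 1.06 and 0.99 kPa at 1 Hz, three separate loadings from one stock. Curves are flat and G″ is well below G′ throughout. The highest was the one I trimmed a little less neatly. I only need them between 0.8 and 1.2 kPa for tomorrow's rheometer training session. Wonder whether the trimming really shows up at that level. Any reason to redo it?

No reason to redo it. All three loadings are comfortably inside 0.8 to 1.2 kPa, with a mean of 1.02 kPa and a standard deviation of about 3%. Flat curves with G″ well below G′ are just what I want from set gelatin.

Trimming can show up at that level. With parallel plates, the outer edge contributes most to the torque, and the apparent modulus scales with the fourth power of the effective sample radius, so 1% extra radius gives about 4%. A little leftover gel could therefore explain the 1.06. But ordinary loading scatter is just as large, so I can't pin it on trimming from one run, and I'll keep all three values.

For tomorrow, I just need to repeat today's conditions:

- I'll match the thermal history and the wait before measuring, since gelatin keeps stiffening after it sets. If I'm remelting the stock, about 40 °C for only as long as needed will do, because prolonged heating weakens it.
- I'll use the same geometry, gap, strain and plate temperature, saving today's method so nobody has to re-enter them.
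- I'll keep the stock sealed overnight and use a solvent trap or a thin ring of oil, since the edge can dry while I'm explaining things.

If a trainee's value lands outside the window, I'll check temperature and setting time first, then look for bubbles, an underfilled gap or excess at the rim. Today's three curves can go on one plot to show what normal repeatability looks like.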